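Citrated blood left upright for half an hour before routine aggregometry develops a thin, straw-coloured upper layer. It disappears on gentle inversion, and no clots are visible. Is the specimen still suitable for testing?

Yes, it is suitable. The straw-coloured layer is plasma, left behind as the red cells settle, which is normal in anticoagulated blood standing for half an hour. Its disappearance on mixing, with no clots, is just what you would expect.

For whole-blood aggregometry, invert the tube gently three or four times just before taking each aliquot, because it will settle again. For light transmission testing, go ahead and prepare platelet-rich plasma as usual, typically at 200 g for 10 minutes without the brake.

Keep the tube capped at room temperature and finish within your usual window, generally three hours from collection for whole blood or four for platelet-rich plasma.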